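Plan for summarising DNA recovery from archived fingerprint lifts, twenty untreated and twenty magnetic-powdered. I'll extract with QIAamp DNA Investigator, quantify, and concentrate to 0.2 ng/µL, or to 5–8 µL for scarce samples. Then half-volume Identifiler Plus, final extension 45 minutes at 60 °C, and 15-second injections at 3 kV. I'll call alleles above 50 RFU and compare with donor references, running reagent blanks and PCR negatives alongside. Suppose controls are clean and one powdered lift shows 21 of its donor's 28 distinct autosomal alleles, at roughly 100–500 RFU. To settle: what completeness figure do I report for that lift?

I have 21 observed alleles out of 28 expected, so what I need to check is whether the numerator contains real donor alleles and whether the denominator is counted the same way.

Could artefacts have supplied some of the matches? Stutter is typically around 5–15% of its parent, so a 500 RFU peak might produce roughly 25–75 RFU. That can cross the calling threshold, but it falls below the 100 RFU or so of the weakest counted alleles. Low-template amplification occasionally exaggerates stutter, yet the peak would also have to land exactly on a donor allele that had dropped out. Even one such mistake would move the figure by only 3.6 percentage points. Pull-up is mainly a problem with very strong peaks, far above these, and the 45-minute extension should leave little incomplete adenylation. None of these gives me a reason to discount the matches.

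Could they be someone else's DNA? Clean blanks argue against laboratory contamination, although they do not test the powder or the lift itself. A foreign contributor supplying several chance matches should also leave non-donor alleles, and none are described. I would list any separately, without adding them to the score.

The denominator is consistent too. Across 15 autosomal loci, 28 distinct alleles corresponds to 13 heterozygous and two homozygous loci. I count each homozygous allele once in both the lift and the reference, and leave out amelogenin.

I would report 75% completeness, stated as 21 of 28 distinct autosomal donor alleles detected above 50 RFU. It is a partial profile with seven alleles undetected, and the figure describes that lift under this workflow.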